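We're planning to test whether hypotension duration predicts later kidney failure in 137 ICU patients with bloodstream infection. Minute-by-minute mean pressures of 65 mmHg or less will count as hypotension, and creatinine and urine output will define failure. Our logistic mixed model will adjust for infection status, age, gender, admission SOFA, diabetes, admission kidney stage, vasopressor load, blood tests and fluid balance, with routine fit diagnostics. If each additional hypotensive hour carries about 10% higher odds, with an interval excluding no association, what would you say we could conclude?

If this conclusion proved wrong despite clean diagnostics, the likeliest hidden step would be the alignment of exposure and outcome in time. Fit checks cannot tell whether hypotensive minutes came before kidney failure. Counting hours after onset, or simply over longer stays, could produce an association of this size. The stated question concerns later failure, however, and minute-by-minute pressures with urine output allow the order to be established. Provided exposure comes from a defined window before the outcome, this should not explain the result. Creatinine lags injury, so some overlap will remain, but that limits causal interpretation more than prediction.

A second candidate is admission SOFA, whose renal and cardiovascular components overlap with kidney stage and vasopressor load. Regression does not subtract shared information twice. It estimates each coefficient conditional on the others, so the overlap mainly widens intervals and makes those covariates' individual significance unstable. To overturn the hypotension result, SOFA would have to be nearly redundant with subsequent hypotensive hours or introduce substantial bias. A coarse admission score is unlikely to do either, and any lost precision is already reflected in the interval. Refitting with nonrenal SOFA would probably change the hypotension estimate little.

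The remaining candidate is that sicker patients develop both hypotension and kidney failure for reasons the covariates only partly capture. In bloodstream infection this is likely to contribute, and it could account for part of the effect. It would still leave hypotension a valid marker of risk.

The supported conclusion is that longer time at or below 65 mmHg is associated with later kidney failure in this cohort, independently of the measured covariates. Odds rise about 10% per hour, or roughly 60% over five hours if the log-linear relationship holds across that range. This does not show that raising pressure would prevent failure, and predictive performance in other patients would need validation.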